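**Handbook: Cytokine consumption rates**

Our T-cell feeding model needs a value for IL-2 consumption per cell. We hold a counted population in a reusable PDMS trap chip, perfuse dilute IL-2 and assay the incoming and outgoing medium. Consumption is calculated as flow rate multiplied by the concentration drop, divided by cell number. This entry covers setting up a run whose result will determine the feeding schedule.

Treat the chip with MPC polymer (Lipidure-CM5206) from a chloroform-rich solution, because any IL-2 retained by the walls will be counted as consumption.

1. Dissolve 142 mg in 2 mL absolute ethanol and 18 mL chloroform inside the hood, giving 0.5 wt%. Do not substitute straight ethanol, which may provide no useful protection on PDMS. Chloroform appears to open the surface so that the polymer lodges within it.
2. Briefly load and empty the fully bonded chip through glass and PTFE, which resist the solvent. Practise on a reject, since swelling can separate the layers.
3. Vent and vacuum-dry until the original size returns and weight loss ends, because retained solvent is toxic to cells.
4. Sterilise and flush with buffer to prepare for culture. The treatment tolerates several heat cycles and ethanol rinses, allowing reuse.
5. Run working-strength IL-2 without cells, initially and after cleaning, because the recipe has little validation and none beyond albumin. Accept a consumption rate only when the cell-free drop is small beside the drop with cells.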